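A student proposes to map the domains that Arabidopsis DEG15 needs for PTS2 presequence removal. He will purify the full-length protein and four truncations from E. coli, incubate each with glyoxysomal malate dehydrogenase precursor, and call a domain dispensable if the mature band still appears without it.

1. Would that band justify his conclusion?

No. An unrelated protease reportedly generates it too, so it cannot demonstrate that specific processing survives.

2. What should he add?

He needs thiolase and citrate synthase precursors, plus buffer and inactive-enzyme controls, and should require enzyme-dependent maturation of all three substrates.

3. What if even full-length protein spares those two, as earlier accounts suggest?

That is inconclusive unless wild-type cotyledon extract, but not deg15 extract, cleaves them. Either way, he should map domains in stable deg15 transformants, retaining the C-terminal targeting signal, confirming each variant's protein and including full-length DEG15.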